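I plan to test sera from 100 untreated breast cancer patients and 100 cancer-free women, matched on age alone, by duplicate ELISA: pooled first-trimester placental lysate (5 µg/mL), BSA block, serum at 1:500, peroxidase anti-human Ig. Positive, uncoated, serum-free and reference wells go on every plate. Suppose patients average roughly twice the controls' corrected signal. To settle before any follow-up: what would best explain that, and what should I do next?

The signal measures human immunoglobulin retained in a coated well. Placental lysate contains some immunoglobulin of its own, which the conjugate will detect, but this contribution is the same for both groups and is measured by the serum-free wells. Uncoated wells likewise reveal binding to plastic or BSA. A twofold difference surviving both corrections therefore points to more serum antibody binding the lysate.

Matching on age alone leaves pregnancy history uncontrolled, and pregnancy can induce antibodies against paternal antigens present in pooled placenta. However, even if only previously pregnant women gave a signal, doubling the mean would require roughly twice as many of them among patients, or far stronger responses. Most women in both groups will probably have been pregnant, and breast cancer is not generally associated with higher parity. Pregnancy history is worth recording but is an unlikely explanation.

Higher total immunoglobulin could also raise binding, but it would need to be roughly doubled, which is not expected in untreated breast cancer. Rheumatoid factor binding the lysate's IgG could produce a few high readings, although there is little reason to expect a large excess among age-matched patients.

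The remaining limit concerns the targets. Tumours and trophoblast share some antigens, but much of the lysate consists of proteins common to many tissues, so this assay cannot show that the antibodies are specific to placenta.

The best explanation is a real increase in antibodies recognising placental lysate components, plausibly tumour-associated autoantibodies against shared antigens. The next step is to check whether the increase is broad or confined to a subset, then titrate high and low sera and preabsorb them with placental, breast tumour and normal tissue lysates. Removal by placenta and tumour, but not normal tissue, would support shared oncofetal targets, whereas removal by all three would indicate broader autoreactivity. Immunoblotting and immunoprecipitation with mass spectrometry can then identify antigens for testing in an independent cohort with recorded pregnancy histories.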